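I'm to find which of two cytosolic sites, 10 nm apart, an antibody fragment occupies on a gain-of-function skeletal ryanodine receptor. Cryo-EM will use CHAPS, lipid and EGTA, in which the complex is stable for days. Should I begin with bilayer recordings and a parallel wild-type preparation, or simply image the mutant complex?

Losing the fragment is the obvious fear, but the complex will easily outlast grid making.

I pause longer over the detergent, because anything so abundant can shift a protein's behaviour through weak effects alone. In flow cytometry, concentrated albumin can brighten the signal from binding proteins, possibly by crowding. Here the preparation, probably through CHAPS, can leave a sensitized mutant mostly open although it rests closed in bilayers and wild type stays shut. If I were interpreting open fractions, I'd need mildly stimulated recordings and a matched control.

But that bias can mislead me only if my answer depends on the channel's state. I'm choosing between sites 10 nm apart, far more than gating moves these domains, and both are recognisable whether the pore is open or closed.

I'll image the mutant complex alone, refine whichever class is best, and look for the extra density. My report will say which site carries it.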